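Bridges about a micrometre wide link germ cells in fetal mouse ovaries. Their usual marker, TEX14, arrives only after they form, so staining for it leaves many new bridges out of the count and makes young ovaries seem poorly connected.

Phage T4 DNA also gets undercounted when measured with a fluorescent dye, probably because its sugar-coated bases disturb the signal. Too much then goes into sequencing pools. Each method responds well to just one version of what it supposedly totals.

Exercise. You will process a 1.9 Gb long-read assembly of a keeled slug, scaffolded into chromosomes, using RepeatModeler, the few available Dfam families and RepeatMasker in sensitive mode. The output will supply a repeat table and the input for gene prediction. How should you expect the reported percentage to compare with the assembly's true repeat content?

Solution. One procedure is being asked to cover a varied target, so poorly recognised versions will be left out. Transposons register, as older bridges and unmodified DNA do. Long satellites often don't. Expect a believable but low percentage, with arrays mislabelled as unique sequence.

Most tandem DNA can slip past this pair of programs. Recover it by hardmasking interspersed repeats in a copy and running Tandem Repeats Finder, initially with a maximum period of 500. Merge the tandem and RepeatMasker intervals, divide their length by 1.9 Gb, and softmask the original with the same intervals. In the table, give class ranges from two pipelines, which may agree on interspersed content yet divide it differently.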